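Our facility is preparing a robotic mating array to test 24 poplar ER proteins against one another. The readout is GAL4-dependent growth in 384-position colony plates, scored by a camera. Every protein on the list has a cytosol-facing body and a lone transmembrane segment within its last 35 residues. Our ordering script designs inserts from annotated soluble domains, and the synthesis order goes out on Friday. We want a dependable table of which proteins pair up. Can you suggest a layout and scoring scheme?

Change the order so that every gene is made at full length, through its own stop codon, with the GAL4 domain fused at the N-terminus. These clones form the primary array. Tail-anchored ER proteins can give partner-specific signals in a standard GAL4 system, whereas cutting off the anchor may remove a contact surface or the positioning that binding needs. A script that trims every gene could hide such pairs across the whole array, however many replicates you pin.

1. Review each predicted topology. Remove only a cleavable signal peptide, if there is one. Set aside anything that proves to be multipass or to bind through a luminal domain.
2. Prepare each intact gene as bait and as prey, making 48 clones.
3. Derive 48 companions that stop just before the helix, with one additional reverse primer per gene.
4. Mate all baits with all preys. Each pair then appears intact, with either anchor missing and with both missing, in both orientations.
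5. Put empty vectors and an unrelated ER tail-anchored protein on each plate, plus close relatives where available. Only an anchored control reveals nonspecific helix association.
6. Select diploids, then image histidine selection and the stricter adenine selection separately.

Score a pair as anchor-dependent when only anchored versions grow, controls stay blank and the shortened fusions are detectable on a blot. This does not establish helix-to-helix contact, because localization changes too. Score it as cytosolic when both shortened forms work together, and as possibly sticky when the unrelated control also grows. Leave wholly blank pairs unresolved, and send important ones to split-ubiquitin.

Validate hits in plant cells by co-localization and reciprocal co-immunoprecipitation of N-terminally tagged proteins, with and without anchors. No general success rate is known for this approach, so pilot a few pairs before pinning everything.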